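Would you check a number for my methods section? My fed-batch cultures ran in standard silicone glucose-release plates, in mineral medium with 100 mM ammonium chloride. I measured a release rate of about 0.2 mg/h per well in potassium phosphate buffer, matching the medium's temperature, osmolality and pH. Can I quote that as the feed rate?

That figure is probably about twice your real feed. In standard plates, ammonium roughly halves measurable glucose delivery, with the effect levelling off above about 20 mM. Your buffer had none, and matching its other properties does not compensate.

Repeat the measurement in the same plate type with your actual medium, including the ammonium chloride but no cells. Sample three separate wells per time point, correct for evaporation by weighing, and fit glucose mass = rate × time + initial burst. Quote that rate, and name the plate formulation, since not all share this sensitivity.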